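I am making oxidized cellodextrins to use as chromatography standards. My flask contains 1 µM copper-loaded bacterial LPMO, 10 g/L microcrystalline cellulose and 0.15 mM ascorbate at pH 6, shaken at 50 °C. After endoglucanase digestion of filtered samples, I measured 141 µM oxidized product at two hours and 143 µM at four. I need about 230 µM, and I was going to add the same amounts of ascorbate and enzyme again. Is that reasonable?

Yes, go ahead. Replenishing ascorbate can be counterproductive when an LPMO dies with plenty of reductant left, which is worth suspecting when product amounts to only a fifth to a half of the starting ascorbate. You began with 150 µM and made 143 µM product, a ratio of 0.95. Since a cleavage costs about one ascorbate, your reductant is essentially spent, and the reaction needs more.

Prepare a fresh ascorbate stock and add another 0.15 mM, together with 1 µM copper-loaded enzyme as you intended. Use concentrated stocks so that the volume barely changes. You need roughly 90 µM more product, so this dose covers the requirement with some margin for side reactions. Only a small fraction of the cellulose has been solubilized, so there should be no need to add any.

Keep the flask shaking with good access to air, and assay it as before after another two and four hours. When it reaches your target, filter off the solids and collect the soluble products.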